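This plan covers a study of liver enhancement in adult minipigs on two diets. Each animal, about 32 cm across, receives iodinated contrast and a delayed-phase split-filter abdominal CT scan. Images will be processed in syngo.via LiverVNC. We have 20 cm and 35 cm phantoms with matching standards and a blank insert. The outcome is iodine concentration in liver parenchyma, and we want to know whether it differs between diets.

Keep the default beam-hardening correction on and use a head-sized iodine ratio for the split-filter protocol. The software expects that input and adjusts it for the animal's size.

The setting causes trouble when LiverVNC is repurposed for calcium, whose ratio varies less with size than iodine's. Because ratios can increase with size in sequential 80/140 kV scans and decrease in split-filter scans, that work requires measuring the trend before predicting the bias. Abdominal calcium can be incompletely removed and read about a fifth low in the former, or saturate high or low in the latter. Our analyte is iodine, for which the correction was designed, so that mismatch is absent.

The analysis will proceed as follows.

1. We will scan the iodine standards in the 20 cm phantom with the study protocol and confirm the entered ratio against the slope of low-energy HU on high-energy HU. We will not enter the 35 cm slope, since size would then be counted twice.
2. We will retain the standard liver basis materials and process every animal with identical settings.
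3. As routine quality control, we will process the 35 cm phantom with those settings, compare reported iodine with the known concentrations, and compare virtual non-contrast values with the blank.
4. We will hold contrast dose per kilogram, scan delay and reconstruction constant across animals.
5. A reader blinded to diet will place three regions in each liver, avoiding vessels, ribs and artifacts, and average them to give one concentration per animal.
6. We will compare the diets using Welch's t-test and report the mean difference with its 95% confidence interval, together with the scanner, software version and entered ratio.

No further size adjustment will be applied to the exported concentrations.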